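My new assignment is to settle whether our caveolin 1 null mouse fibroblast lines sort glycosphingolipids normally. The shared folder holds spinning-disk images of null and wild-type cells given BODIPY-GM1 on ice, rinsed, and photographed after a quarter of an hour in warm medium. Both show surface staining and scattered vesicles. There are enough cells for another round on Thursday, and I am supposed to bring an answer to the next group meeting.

These images arise when a limited coat of surface lipid enters cells by whichever routes act fastest. Caveolae bud slowly and probably contribute little, so similar pictures leave my question open. The defect I am looking for takes hours of oversupply, which a longer chase alone would not provide.

On Thursday I will keep 5 µM albumin-complexed BODIPY-GM1 on the cells for 3 hours at 37 °C, rinse, and allow 1 hour at 37 °C without probe. Near the end I will add 20 nM LysoTracker Deep Red, then image live. My per-cell score will be BODIPY inside the LysoTracker mask over whole-cell BODIPY, both corrected for background. Flow cytometry will give total retention. Parallel ice-only and quarter-hour dishes should still match, arguing against differences in labeling or early traffic.

I expect loaded wild-type cells to show a Golgi-like pool and null cells to hold more lipid in lysosomal puncta. Other labs have had mixed outcomes, though, so I will test each of our clones before claiming anything, and limit the claim to cultured cells under lipid excess.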